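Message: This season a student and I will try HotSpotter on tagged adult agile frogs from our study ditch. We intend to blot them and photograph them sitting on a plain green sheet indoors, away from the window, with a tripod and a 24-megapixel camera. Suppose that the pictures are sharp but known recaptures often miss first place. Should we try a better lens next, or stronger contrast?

Reply: Both would enhance everything in the picture, including details that don't belong to the animal's pattern. On any contoured, reflective object, lighting creates spots and edges that move from one photograph to the next. A matcher uses them as readily as real marks, and extra sharpness won't tell it which are which.

Your frogs' muscles and granular skin will create such features even away from the window, and no lens can see markings inside a folded leg. You could buy new equipment and still wrongly decide that these frogs are too alike to identify.

Look at whether the false matches land on shadows, and try holding the frogs underwater. Give each a rinse, then ask your student to hold its ankles and immerse it briefly in a plain dish, with just enough clean water to cover its back. Submersion removes most of the shadows and gloss. Don't let it swim, because the posture will vary again. Have the legs drawn gently back, stopping short of straight, with fingers clear of the lower-leg bands, and photograph squarely through still water without flash.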